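Fermenter operators tend to assume that yeast receiving ammonia for pH control cannot lack nitrogen. Diluted salts, however, hold a much smaller ammonium reserve, and secreted protein can suddenly be degraded, possibly through starvation. Adding ammonium chloride at the outset can protect it.

Likewise, cutting glucose to help a galactose tracer label fibroblast lipids reportedly weakens the labelling, probably because glucose powers their synthesis. Both sensible reductions seem to remove something that production relied on.

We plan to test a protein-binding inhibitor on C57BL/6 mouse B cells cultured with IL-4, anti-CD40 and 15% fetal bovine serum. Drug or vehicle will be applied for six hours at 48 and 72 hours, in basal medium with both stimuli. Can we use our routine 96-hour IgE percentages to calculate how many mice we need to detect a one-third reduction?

Those percentages come from a richer medium, and output can drop when supporting ingredients are trimmed. Our stimuli stay, as the ammonia and tracer do, while serum goes. Vehicle wells will start below the assumed baseline, so the experiment may be underpowered.

What we lose is a hormone signal. Serum glucocorticoids sustain IgE switching, and these two withdrawals suffice to lower it, with IgG1 giving almost no warning. Repair the baseline before counting mice:

1. Split each pilot spleen among continuous serum, withdrawal alone, and withdrawal with 30, 100 or 300 ng/mL corticosterone during both periods. Match washes and solvent.
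2. Measure both isotypes, and calculate IgE recovery as (supplemented − unsupplemented) / (continuous serum − unsupplemented).
3. Choose the dose giving recovery nearest one, for drug and vehicle alike.
4. Calculate mouse numbers from the mean and variability at that dose.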